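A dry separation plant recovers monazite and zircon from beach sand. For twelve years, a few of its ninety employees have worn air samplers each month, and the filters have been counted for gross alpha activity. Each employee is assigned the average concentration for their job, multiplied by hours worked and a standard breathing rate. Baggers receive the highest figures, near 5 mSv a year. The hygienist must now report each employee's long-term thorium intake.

Filter records can understate intake severalfold, so the baggers and other long-serving staff need an independent check of what entered their bodies.

Collect repeated 24-hour urine samples for mass spectrometry (ICP-MS), first confirming that the expected signal exceeds the detection limit and the dietary background in unexposed controls. Use current ICRP models to predict excretion for 1 Bq/day over each person's service, assuming slow (Type S) absorption, nose breathing and the measured particle size. Then:

Intake (Bq/day) = (measured excretion − background) / predicted excretion.

Compare this with the air estimate for the same years. Add lung counting where feasible, because urine results depend strongly on how fast the mineral dissolves. If disagreement persists, investigate sampling, grouping and respirator use, and reassess that individual. No general multiplier is justified, since the evidence is narrow and model-dependent.

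For all employees, verify that the sampler captures coarse dust, correct for alpha self-absorption, review job groups with a geometric standard deviation of 2.5 or more, and use 1.7 m³/h for heavy work instead of 1.2. Where doses are low, these corrected air estimates remain preferable.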